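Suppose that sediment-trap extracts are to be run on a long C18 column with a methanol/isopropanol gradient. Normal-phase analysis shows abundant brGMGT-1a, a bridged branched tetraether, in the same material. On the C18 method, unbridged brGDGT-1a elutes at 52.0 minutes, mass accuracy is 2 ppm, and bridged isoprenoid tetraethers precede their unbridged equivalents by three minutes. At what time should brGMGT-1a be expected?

The usual fear with a minor lipid is that there will be too little to see, but this material is known to contain plenty. The weaker point is that the only offset available was measured on one class and would be applied to another. Such a number contains the peculiarities of its source, so the forecast comes out too much like the source.

Gene delivery offers an example. A dose calibrated on ordinary cells mostly reflects their best entry receptor, and can greatly overpredict delivery to cells that carry only a poorer one.

Here the isoprenoids are the calibration class. Subtracting their three minutes gives 49.0 minutes, which is too early. An analyst who found nothing there might decide that the new method fails to recover the compound.

The actual position has to be known, since the difference between the families has no established explanation. Branched brGMGT-1a elutes slightly after brGDGT-1a, as a double peak delayed by about 0.4 and 0.7 minutes. The best starting estimate is therefore 52.4 and 52.7 minutes, although the evidence comes from one method and the spacing may vary.

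Extract m/z 1019.994 within 3 ppm and examine 52 to 53 minutes before checking the remainder. Acquire MS/MS on each candidate to exclude brGDGT-1b, which shares the formula but readily sheds a whole alkyl chain. Integrate both peaks once they are confirmed.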